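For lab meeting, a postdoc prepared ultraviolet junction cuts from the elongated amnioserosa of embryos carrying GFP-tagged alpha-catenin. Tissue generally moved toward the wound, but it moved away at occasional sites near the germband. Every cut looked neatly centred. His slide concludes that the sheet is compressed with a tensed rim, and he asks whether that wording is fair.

The tensed rim is not yet supported. Nuclei in these flat, overlapping cells often lie under junctions, and striking one correlates with outward movement, however neat the cut looks. He should mark those cases as possibly artefactual and repeat with histone-RFP added. At the rim, he should take a stack before each shot, cut both clear of all nuclei and deliberately over them, then reimage and score hits blind to direction. Tabulating direction against hits checks the correlation, whose mechanism is unknown. Tension deserves consideration only if cuts that spare nuclei still open.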